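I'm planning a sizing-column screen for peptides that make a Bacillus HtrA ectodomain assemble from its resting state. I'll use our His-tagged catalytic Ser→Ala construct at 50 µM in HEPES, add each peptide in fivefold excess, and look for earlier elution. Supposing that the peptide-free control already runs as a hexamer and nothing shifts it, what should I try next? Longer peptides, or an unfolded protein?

Best answer: Before changing the ligands, look at where your baseline comes from. You are letting an inactivated protein define the starting state of an active one. If inactivation moves that starting state, every response measured from it is distorted, and a real response can vanish altogether.

Your readout is assembly, and the Ser→Ala mutation can itself promote HtrA assembly. A Gram-positive ectodomain that is normally a monomer can purify mostly as a hexamer when mutated, with no substrate added. This is established for just one enzyme, so it is only a suspicion for yours. But if it applies, you could reject useful peptides because your protein had assembled before it met them.

Nobody knows why it happens. Retained host peptides might contribute, but stripping them out leaves the alanine in place, so a refolded mutant won't settle your baseline.

Take the resting state from the wild type. Revert the mutation in the same construct, and purify natively by nickel affinity and size exclusion. These ectodomains can survive purification with the serine intact, and a monomer would be a reasonable result, so don't discard it for failing to be a trimer. Check for a full-length band and for β-casein cleavage (10 µM each, 37°C), then run both proteins without peptide at 10, 50 and 200 µM. If they differ, move the screen to the wild type, checking that enzyme and peptide survive the incubation.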